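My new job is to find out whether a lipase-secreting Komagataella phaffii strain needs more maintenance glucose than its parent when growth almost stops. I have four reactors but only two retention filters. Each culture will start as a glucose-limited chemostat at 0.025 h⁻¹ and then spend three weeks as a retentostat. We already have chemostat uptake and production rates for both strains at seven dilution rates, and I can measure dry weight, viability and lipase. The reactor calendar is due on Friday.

The obvious plan is to inoculate all four reactors and let two idle as chemostats until the filters come free. They would all be past five volume changes, and the wait adds fewer than twenty generations. But five volume changes only tells me that the old medium has washed out, and a low generation count only argues against mutant takeover. Neither tells me how the cells will adapt to scarcer glucose. In producing K. phaffii at this rate, about a week extra can nearly double maintenance and lower viability and biomass yield. I could easily mistake that for a cost of making lipase.

So I will give the chemostat phase an upper limit as well as a lower one. Volume changes equal dilution rate times hours, so seven take 280 hours. I will confirm steady state and switch then, counting backward from filter availability to set each inoculation. The second pair simply starts later, and each pair contains both strains.

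If a switch slips, I will analyze that run separately, provisionally expecting higher maintenance and poorer survival.

For each run I will fit maintenance, mS, from biomass accumulation using qS = μ/YXS + mS + qP/YPS. Here qS and qP are uptake and production per viable biomass, μ is growth rate, and the Y terms are maximum biomass and product yields. The filter retains dead cells, so I need viability throughout and a death term.

For a prediction, I will regress each strain's product-corrected chemostat uptake against μ in moving windows of three dilution rates, taking parameters where they stabilize. With negligible production and death, viable biomass approaches perfusion rate times feed glucose concentration divided by mS. Doubled maintenance halves that plateau, so any shortfall sends me to chemostat duration, filter leakage and feed errors first.

The evidence is narrow and gives no threshold or mechanism. If we want a wider switching window, I must test two or more durations in replicate.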